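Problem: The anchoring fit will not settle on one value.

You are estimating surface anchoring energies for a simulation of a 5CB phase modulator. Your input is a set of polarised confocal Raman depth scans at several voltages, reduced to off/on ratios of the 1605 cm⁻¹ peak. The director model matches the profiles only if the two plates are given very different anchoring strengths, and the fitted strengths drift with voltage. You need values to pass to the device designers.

Likely cause: The model may be fitting changes in focus. Reorienting 5CB changes its refractive index, so the focal volume and collected signal vary with voltage and depth. An orientation-only model absorbs that variation into its anchoring parameters.

Remedy: Correct the input before adjusting the model.

1. Extract the 625 cm⁻¹ intensity, N, alongside the 1605 cm⁻¹ intensity, S, from every spectrum. Confirm on an aligned, untwisted cell that N is unaffected by rotating the polarisation.
2. Plot N_off/N_on against depth for each voltage. This is the optical factor multiplying your old ratios. Its size is known for few cell designs, so measure your own.
3. Refit to R = (S_off/N_off)/(S_on/N_on), including the uncertainty in N and allowing for the microscope's depth blur.

Keep a difference between the plates only if R requires it. A thin anchored layer can remain unresolved, so the data may not fix the energies at all. If the reference band was never recorded, measure again before giving the designers any values.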